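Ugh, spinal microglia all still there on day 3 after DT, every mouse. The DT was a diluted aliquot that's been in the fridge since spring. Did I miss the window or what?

Probably not. My bet is dead DT, since dilute toxin loses activity and sticks to the tube over months in the fridge. In CX3CR1-CreER:iDTR mice, microglia should still be clearly reduced three days after a working course, although the cord can repopulate within about a week.

These are the causes I'd consider, in order:

1. The DT has gone off. Reconstitute a new vial, freeze concentrated single-use aliquots at minus 80, and dilute on the day. A common regimen is 1 µg intraperitoneally daily for three days, but lots vary, so watch body weight and include Cre-negative mice given DT.
2. The microglia don't express DTR. Recheck both genotypes and the tamoxifen records, since poorly dissolved tamoxifen can fail a whole cohort. Stain spare sections for DTR with an antibody against human HB-EGF. Don't rely on the line's built-in YFP, if it has it, because that is present without recombination.
3. You caught early repopulation. This is more plausible if you gave only one dose or depletion was partial. Look for patchy clusters of plump, Ki67-positive cells with short processes. Evenly spaced, finely ramified cells suggest that nothing was ever killed.

The quickest decisive test is to give fresh DT to two or three tamoxifen-treated mice and collect them, with controls, one day after the last dose. Count Iba1-positive cells, expecting a loss of around 80% or more. If that works, blame the aliquot. If it doesn't and DTR is absent despite correct genotypes, repeat induction with fresh tamoxifen, typically 75 to 100 mg/kg daily for five days, and wait three to four weeks for monocytes to turn over.

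Should the genetic approach keep failing, PLX5622 chow at 1,200 ppm for one to two weeks is a good fallback, though it also affects peripheral macrophages. Hold off on the next full cohort until the pilot works.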